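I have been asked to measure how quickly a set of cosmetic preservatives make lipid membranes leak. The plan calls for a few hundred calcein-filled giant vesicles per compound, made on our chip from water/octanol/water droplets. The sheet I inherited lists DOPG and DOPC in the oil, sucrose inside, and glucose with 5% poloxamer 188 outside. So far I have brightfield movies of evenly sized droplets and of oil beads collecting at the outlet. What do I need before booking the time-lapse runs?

A free oil bead is left behind whether a vesicle survives or bursts, so my movies cannot establish that I have anything to assay. These solutions lack glycerol, and under those conditions 5% poloxamer can rupture membranes as the octanol withdraws. Some labs lose nearly everything while others routinely succeed, and nobody knows why.

I will therefore label the membranes in a small batch and count those holding calcein. If plenty do, the sheet stands. If I mostly find oil in a glowing background, I will try 0.1% w/v poloxamer outside and 0.02% inside.

Lingering oil caps would mean separation has stalled. Since my solutions are salt-free, I could slow the flow to about 1 mm/s in a channel slightly shallower than the droplets, increase total lipid or the DOPG share, and finally spin at 2,000 × g for one minute. These settings come from a single setup, so I will recount after each change.

Before ranking preservatives, I also need evidence of single bilayers: α-hemolysin should release calcein while untreated vesicles stay bright.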